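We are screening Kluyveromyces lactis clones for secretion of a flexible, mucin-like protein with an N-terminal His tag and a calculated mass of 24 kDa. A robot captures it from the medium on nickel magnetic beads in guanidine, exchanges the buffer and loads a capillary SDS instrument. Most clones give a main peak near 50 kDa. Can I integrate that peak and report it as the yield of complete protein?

SDS migration reflects glycans as well as chain length, in capillaries just as in gels, so an O-glycosylated fragment can appear larger than your entire protein. The beads cannot vouch for the tag either, because tagless fragments can copurify in guanidine, probably through native histidine clusters. Before ranking clones, run a representative eluate on a gel, Edman-sequence the corresponding band and compare anti-His and anti-target blots. Check the other end with a C-terminal tag or an end-specific antibody. Until both ends are confirmed, report the peak as possibly truncated material with an apparent mass of 50 kDa.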